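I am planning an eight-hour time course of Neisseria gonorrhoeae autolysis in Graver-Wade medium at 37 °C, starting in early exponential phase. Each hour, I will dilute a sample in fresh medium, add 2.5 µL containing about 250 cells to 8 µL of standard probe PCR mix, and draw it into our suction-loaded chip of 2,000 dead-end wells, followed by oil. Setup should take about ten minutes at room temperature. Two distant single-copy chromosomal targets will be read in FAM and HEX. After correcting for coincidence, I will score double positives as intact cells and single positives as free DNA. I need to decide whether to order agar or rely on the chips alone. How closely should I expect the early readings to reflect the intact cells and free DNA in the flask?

What does a double positive actually show? It shows that both targets entered one well together. An intact cell does that, whereas fragmented DNA usually separates distant loci. Coincidence correction handles chance pairing, and occupancy is low, at about 250/2,000 = 0.125 cells per well at most.

Could free DNA look like cells? Freshly released chromosomes may remain linked, although pipetting tends to break them. Gonococci also form diplococci and carry several chromosome copies, so one intact unit can yield many single positives after lysis. That complicates counting and magnifies even modest lysis.

Will cells that were intact in the flask stay intact until partitioned? This is my main concern. Dilution in fresh medium is gentle, but the next step leaves medium at only 2.5/(2.5 + 8) = 24% of the volume. Standard PCR mix is typically around pH 8.3–9 at room temperature, and growing gonococci autolyze readily in alkaline buffer. Wall synthesis stalls while wall hydrolases keep working. Any DNA released and dispersed before the oil arrives would be scored as though it had been free in the flask.

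Would magnesium, cooling or the short setup prevent that? Magnesium stabilizes gonococci and cooling slows hydrolysis, but the mix contains only a few millimolar magnesium, partly bound by nucleotides, and may contain detergent. Suction loading could further disrupt weakened cells and shear their DNA. I cannot assume ten minutes is harmless.

Could I subtract the first reading as background? Not safely, because susceptibility changes with growth phase. Actively growing cells may be especially vulnerable just when true free DNA is scarce, which could flatten or even reverse the apparent trend. Replicate chips would share that bias.

So would I rely on chips alone? No, I would order the agar and plate each hourly dilution before it meets PCR mix, recognizing that colonies measure viable units rather than free DNA. I expect early chip readings to understate intact cells and overstate free DNA, possibly severely. I am moderately confident of that direction but unsure of the size. I would also run a gently prepared cell-free filtrate of an early sample, since far fewer single positives there would point to lysis during setup.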